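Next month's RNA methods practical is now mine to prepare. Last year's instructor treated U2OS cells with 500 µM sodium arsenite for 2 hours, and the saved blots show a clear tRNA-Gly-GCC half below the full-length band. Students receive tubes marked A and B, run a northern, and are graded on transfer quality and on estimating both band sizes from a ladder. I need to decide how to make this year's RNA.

Most people would simply repeat the arsenite treatment, and here that is right.

I would hesitate if the class were asking whether oxidation causes the cutting. Then I'd use 100 µM menadione for 2 hours, since N-acetylcysteine blocks that response while arsenite's carries on. Menadione combines RNase release from RNH1 with oxidative inhibition of the RTCB ligase. Arsenite offers just the release, and peroxide just the inhibition. But my students are only transferring and sizing bands, so why the halves formed is irrelevant.

I'll treat half the dishes with 500 µM arsenite for 2 hours and give the rest vehicle. After extracting total RNA with the small species retained, I'll match the concentrations and freeze single-use A and B tubes. Results aren't uniform from lab to lab, so I'll run one pair through the class protocol with the 5′ tRNA-Gly-GCC probe beforehand. Only around one or two tRNAs in a hundred get cut, and that rehearsal will tell me what loading and exposure to put in the handout.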